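Sucrose gradients are used to find ribosome assembly defects by separating unfinished particles from mature ones. However, prolonged cold treatment with the cell-wall antibiotic vancomycin can put a particle among the large-subunit precursors, perhaps through lysis. Its location suggests an assembly defect without demonstrating one.

Scalp recordings have a comparable ambiguity. A peak at 40 Hz tracks a sound's loudness modulation, but can grow when the phase between the ears is periodically switched, possibly because a harmonic of another response coincides with it. The mechanisms differ, yet in each case a peak's address is taken for its identity.

**Worked case**

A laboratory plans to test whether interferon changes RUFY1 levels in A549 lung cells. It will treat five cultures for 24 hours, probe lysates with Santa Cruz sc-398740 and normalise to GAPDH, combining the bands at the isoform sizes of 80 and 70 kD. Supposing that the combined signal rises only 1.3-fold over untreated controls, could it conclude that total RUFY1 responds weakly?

That conclusion also rests on location. The 70 kD band stands where short RUFY1 should be, as the gradient particle stands where a precursor should be, and like the 40 Hz peak it could have a second source. An unresponsive protein there would draw the ratio toward one and could disguise a substantial induction.

There is specific reason for doubt. In HeLa lysates, sc-398740 recognises long RUFY1 at 80 kD, while its 70 kD band resists knockdown and is non-specific. For A549 this remains a suspicion. Run control lysate beside a knockout or an efficient knockdown of all isoforms, and sum the bands only if both disappear. If the lower one stays, as in HeLa, calculate the fold change from the 80 kD band alone and report it as long-isoform RUFY1.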